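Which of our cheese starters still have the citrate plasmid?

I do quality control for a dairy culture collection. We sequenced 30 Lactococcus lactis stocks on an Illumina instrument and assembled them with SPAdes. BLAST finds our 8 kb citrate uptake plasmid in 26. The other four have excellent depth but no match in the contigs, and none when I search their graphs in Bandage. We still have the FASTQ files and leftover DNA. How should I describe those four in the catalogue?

Best answer: Map the trimmed reads from those four stocks to the plasmid before you catalogue them. A plasmid can be fully represented in the reads and still be thrown away during assembly.

BLAST and Bandage looked at two products of one graph-cleaning process, so you have really made a single check. Your excellent depth and your 26 positives do not exclude the problem. Removal of sequence with unusual coverage is a plausible explanation, though unproven. In E. coli, something like one plasmid in twenty or thirty can disappear, but I would not assume that rate for yours.

For each stock, build the mapping reference from the plasmid plus that stock's contigs, so that reads fitting both show up as ambiguous. Then work out two numbers:

Breadth = covered plasmid bases / plasmid length

Relative depth = median plasmid depth / median chromosomal depth

There are no validated cutoffs, so run confirmed carriers and known negatives alongside to set your own. Almost end-to-end coverage at a depth typical of carriers means the plasmid is there. Reads piled only on an insertion sequence do not. A faint signal could be contamination or a small fraction of cells that retain it.

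Next, put the reads through plasmidSPAdes and repeat your BLAST, especially for stocks that mapped positive. Another assembler or different k-mers may help too. A miss here cannot overturn good mapping evidence, since plasmidSPAdes overlooks plasmids whose depth is close to the chromosome's. Use PCR on your leftover DNA for anything still unclear.

If a stock has ample reads and no plasmid-specific coverage, enter "not detected in the reads", remembering that the plasmid could have been lost during growth, extraction or library preparation. For now, you can only enter "not detected in the assembly" and say that at least 26 of 30 carry it.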